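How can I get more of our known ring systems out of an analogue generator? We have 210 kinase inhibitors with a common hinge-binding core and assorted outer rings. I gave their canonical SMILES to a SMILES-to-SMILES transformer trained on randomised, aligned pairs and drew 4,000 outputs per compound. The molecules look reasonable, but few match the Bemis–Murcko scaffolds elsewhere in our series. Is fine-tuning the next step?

First rewrite each input so that it begins with the hinge-binding core. Aligned training pairs often start identically, so a left-to-right decoder probably learns to copy the beginning and edit what follows. Canonical strings often begin in an outer ring, protecting the very part you want changed. Reordering can raise sampled recall severalfold.

Locate the core with a substructure query. Shuffle atoms repeatedly with RDKit's RenumberAtoms, write with canonical=False, and use _smilesAtomOutputOrder to select one string per inhibitor that opens with the core atoms. Merely rooting there lets the traversal wander off early. If branches always intervene, take the string that finishes the core soonest.

Sample thousands of outputs at temperature 1.2, dropping partial strings that cannot become valid. Forcing the opening core tokens as the decoder's prefix adds a smaller gain, provided they leave your substitution sites open.

The evidence is thin, so try a subset first. Core retention should rise, along with the average fraction of known scaffolds each input recovers, excluding its own.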